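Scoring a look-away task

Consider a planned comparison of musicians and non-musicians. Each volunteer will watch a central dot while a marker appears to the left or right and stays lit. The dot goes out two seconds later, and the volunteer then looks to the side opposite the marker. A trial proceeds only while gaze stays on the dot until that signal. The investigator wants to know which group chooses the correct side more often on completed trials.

A hastily computed average can make a group seem worse merely for answering sooner. In urgent human look-away tasks, accuracy sinks below chance about 100 ms after the cue and then rebounds. Laboratories differ in their results, so users of those tasks should plot accuracy against time since the cue.

Here, however, every scored movement begins at least two seconds after the marker appears. Neither group can land in that brief dip by being quicker. Calculate each volunteer's proportion correct and compare the groups in the ordinary way.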